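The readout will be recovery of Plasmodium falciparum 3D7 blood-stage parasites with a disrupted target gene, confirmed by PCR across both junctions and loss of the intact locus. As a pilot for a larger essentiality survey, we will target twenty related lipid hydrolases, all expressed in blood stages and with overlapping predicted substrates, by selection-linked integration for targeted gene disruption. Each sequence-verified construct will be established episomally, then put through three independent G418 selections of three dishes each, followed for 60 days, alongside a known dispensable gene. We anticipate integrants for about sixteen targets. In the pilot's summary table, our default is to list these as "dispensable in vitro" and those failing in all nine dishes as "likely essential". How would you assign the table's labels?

The two labels rest on different evidence, since one follows from recovering a parasite and the other from failing to recover one.

For a recovered line, both junctions and loss of the intact locus exclude episomal survival and a persisting wild-type copy. Overlapping substrates mean that another hydrolase may compensate, but a gene whose loss is compensated is still individually dispensable. The label makes no claim about the shared activity. Because the method leaves an N-terminal fragment, the inference applies to truncations that remove essential catalytic residues.

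For a failed target, sequence verification and episomal establishment exclude a faulty plasmid and failed transfection. Nine dishes followed for 60 days reduce the chance of missing an occasional integrant or a moderately slow grower, and the dispensable control shows that the selection works.

Recovery also requires two things specific to each locus. The short homology arm must recombine at a useful rate, and the target's own promoter must then drive enough neomycin phosphotransferase to survive G418. Blood-stage expression does not guarantee this, because it may be weak or confined to part of the cycle. The episome is maintained through a separate marker, and the control gene uses a different arm and promoter, so neither tests these requirements. A dispensable gene with poor recombination or insufficient expression could thus fail in all nine dishes, exactly as an essential gene would. Even a 10% technical failure rate would account for about two of the four expected failures.

The table should therefore list verified disruptions as "individually dispensable in vitro" and the failures as "disruption not recovered (0/9 dishes); essentiality unresolved". A failure should be upgraded to "likely essential" only after a test at that locus, using the same homology arm followed by a recodonised remainder of the gene. Recovery of this function-preserving integrant under identical selection would point to loss of function as the reason the disruption failed.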